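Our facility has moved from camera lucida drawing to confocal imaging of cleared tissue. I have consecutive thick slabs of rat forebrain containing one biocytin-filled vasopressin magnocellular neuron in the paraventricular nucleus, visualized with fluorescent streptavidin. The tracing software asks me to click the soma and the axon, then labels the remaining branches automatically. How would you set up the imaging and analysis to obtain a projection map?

Switch off the automatic labeling. Your neuron may have up to four axon-like processes, and software that accepts one will silently file the others as dendrites.

Begin by imaging vasopressin in the soma and vesicular glutamate transporter 2 (vGluT2) in possible axons, checking antibody penetration. Should you later resection for a permanent stain, the tracer will already be covered by streptavidin. Apply biotinylated peroxidase by itself overnight at 1:100, complete avidin-biotin complex for an hour, and finally diaminobenzidine. Handle slabs identically so they register.

Take high-resolution stacks around the soma and proximal dendrites, including the adjoining slab face. Seed an untyped trace on every emerging process, remembering that several can share an exit point. Extend all traces to their ends before setting any type. This matters more than any imaging setting.

Then assign four non-dendritic labels by hand. Use "main axon" for the one or two beaded fibers passing laterally around the fornix and on toward the median eminence, and "collateral" for anything branching from them. Use "additional axon-like" for separately arising fibers with vGluT2, long stretches of uniform width, or rich arbors of fine beaded threads. Use "unclassified" for short dendritic side processes distinguished only by beading.

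Expand your tiles until signal runs out, which may take more than a millimeter front to back. Include the amygdala, preoptic area, lateral habenula and the third ventricle's margin down to the suprachiasmatic nucleus. Automatic tracing halts at gaps, so whenever signal dies at the fornix, internal capsule or stria medullaris, scan that tract and its destinations. Display any reconnection as a dashed, inferred segment.

Inspect and save the individual optical planes at every origin, since a touching neuron's process can acquire tracer while its soma stays dark. Accept continuous tubes and discard isolated dots of endogenous biotin.

Export origins and branch points for each label as minimums, with and without the unclassified set. This pattern is known from little material, without verified initial segments, so let your own traces decide whether it applies.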